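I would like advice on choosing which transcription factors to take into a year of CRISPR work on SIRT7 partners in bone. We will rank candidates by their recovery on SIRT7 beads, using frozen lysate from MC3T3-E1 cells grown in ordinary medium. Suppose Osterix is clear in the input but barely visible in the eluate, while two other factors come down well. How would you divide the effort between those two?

The words that catch my eye are "ordinary medium". Immobilized SIRT7 retrieves little endogenous Osterix from MC3T3-E1 cells grown that way, but retrieves it when they are cultured with the sirtuin inhibitor nicotinamide first. Your ranking could thus exclude a real partner before the editing begins.

Grow fresh cells, since spiking the frozen lysate cannot replace modifications already lost. Treat a small batch with nicotinamide and a matched batch with vehicle. An opening dose to refine is 10 mM for 24 hours, carried over from increasing Osterix acylation in primary osteoblasts.

Use 500 µg of lysate per 30 µg of bait, bind overnight at 4°C without supplying NAD⁺, and wash five times. For every candidate, subtract the tag-only resin signal and divide by its input in that lysate.

Judge Osterix from the treated cells. A benefit isn't established for your other factors, so examine both conditions for them, taking a rise in captured fraction to mean that ordinary lysate understates binding. Allocate the CRISPR effort once you have rebuilt the shortlist this way.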